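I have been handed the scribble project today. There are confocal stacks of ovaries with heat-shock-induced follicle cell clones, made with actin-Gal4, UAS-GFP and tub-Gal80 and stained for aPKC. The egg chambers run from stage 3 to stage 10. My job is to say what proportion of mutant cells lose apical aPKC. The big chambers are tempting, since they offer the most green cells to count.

I need to stage these first. From stage 6, non-mutant cells can turn green, probably because Gal4 overwhelms Gal80, and counting them would understate penetrance. That rests on one lab's unquantified observation, so I'll check matched flies lacking FLP. Meanwhile, I'll score only stages 3–5.

For older chambers I need a Gal4-independent marker, such as loss of ubiquitin-driven nuclear GFP. But pipetting can strip both GFP and aPKC from healthy-looking cells, faking my phenotype. I'll separate ovarioles gently with needles, fix before pipetting, and look for twin spots beside candidate clones.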